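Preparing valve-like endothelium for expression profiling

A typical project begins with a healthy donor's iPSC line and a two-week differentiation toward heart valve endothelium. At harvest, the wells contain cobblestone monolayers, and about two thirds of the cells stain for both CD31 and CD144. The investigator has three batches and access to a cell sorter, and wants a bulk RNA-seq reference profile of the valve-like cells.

CD31 and CD144 identify endothelium of any kind. Even valve protocols yield vascular endothelium, which adds its own transcripts and dilutes endocardial ones. The double-positive population should therefore be divided using LEPR, which is enriched in endocardium including valves, and CLDN5, which marks vascular cells. NPR3 is unsuitable because it marks chamber endocardium and misses valve endothelium.

Stain unfixed cells for viability, CD144, LEPR and CLDN5. Antibodies must recognize extracellular epitopes. Many CLDN5 reagents bind the cytoplasmic tail, so confirm staining on live vascular cells. Gate live CD144+ singlets, set both subtype boundaries with fluorescence-minus-one controls, and collect LEPR+ CLDN5− cells. Retain CLDN5+ cells for comparison.

Before sequencing, use qPCR to confirm CDH5 in both fractions, higher LEPR and ADGRG6 in the target, and higher CLDN5 and PDGFB in the comparator.

The product is properly called endocardial-enriched, since it remains fetal-like and may include chamber cells. Experience with this sort is limited to one line and protocol, so pilot it before committing all three batches.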